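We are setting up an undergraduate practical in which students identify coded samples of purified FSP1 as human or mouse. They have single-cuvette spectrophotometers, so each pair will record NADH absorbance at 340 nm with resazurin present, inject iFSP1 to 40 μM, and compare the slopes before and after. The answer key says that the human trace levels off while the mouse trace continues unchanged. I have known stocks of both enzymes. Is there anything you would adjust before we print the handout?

Yes, make the first injection much smaller. Mouse FSP1 escapes iFSP1 in cells, but the isolated enzyme is only about 40 times less sensitive than human, with IC50 values of roughly 13 and 0.3 μM. At 40 μM, the mouse slope could fall by three quarters, and students would call both samples human.

Those values have limited independent support, so calibrate in your own cuvettes. Using fresh mixtures with fixed substrates, inject each known stock with doses covering 0.01–100 μM, as far as the compound dissolves. Subtract the enzyme-free drift and divide each settled slope by that after a solvent-only injection, which accounts for dilution and substrate use.

Fit relative slope = 1/[1 + (dose/IC50)^h], with h as the Hill coefficient, and give students the geometric mean of the two IC50 values. At around 2 μM, the mouse trace should barely bend while the human trace nearly flattens.

Write the key from repeated runs of both stocks, making sure their ranges stay apart. Students with intermediate answers can run a full titration.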